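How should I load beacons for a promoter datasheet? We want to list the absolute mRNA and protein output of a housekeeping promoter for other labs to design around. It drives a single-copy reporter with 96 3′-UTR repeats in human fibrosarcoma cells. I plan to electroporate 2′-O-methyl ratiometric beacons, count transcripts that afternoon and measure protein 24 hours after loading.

Best answer: You'll be publishing a property of unlabelled cells after measuring labelled ones. Whatever an assay adds to living material can act on it, especially when supplied generously. In bacterial metal-export assays, a large dose of unlabelled metal meant to chase out a tracer can actually slow its loss, possibly by inhibiting the cells or diluting the tracer internally.

Excess beacon is your oversized chase, although here the known error is an increase. From 1.6 µM upwards, this line has more reporter mRNA and protein after a day, probably because the RNA is stabilised. Your datasheet would promise more than the promoter delivers.

High doses don't even find more of the transcripts, since detection plateaus by about 0.4 µM. Test 0.05-5 µM and confirm that plateau against FISH at five hours. Then ask the separate question of whether expression has moved, using quantitative RT-PCR and flow cytometry at your counting time and at 24 hours, with a no-probe electroporation for reference. Collect the datasheet values at the lowest plateau dose showing no rise, most likely 0.4-0.8 µM.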